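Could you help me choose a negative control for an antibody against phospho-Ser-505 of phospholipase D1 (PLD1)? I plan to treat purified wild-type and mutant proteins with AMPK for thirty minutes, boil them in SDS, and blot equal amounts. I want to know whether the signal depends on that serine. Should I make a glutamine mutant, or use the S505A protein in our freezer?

Any control made by altering a molecule may lose more than you intended, and if the extra loss affects your measurement, you will blame the wrong thing. Shuffling connections in a simulated neural network, for instance, erases learned wiring but probably also destabilises firing, making the wiring seem too important.

Your mutant may well have such a second defect. S505A reportedly lacks basal lipase activity, so anyone studying activation should use S505Q, which retains it.

For that to mislead you, though, the signal would have to depend on catalysis by PLD1. You supply the kinase yourself, and boiling in SDS leaves both proteins inactive before the antibody meets them. Use the S505A you have. A band with wild type and none with the mutant will support dependence on Ser-505.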